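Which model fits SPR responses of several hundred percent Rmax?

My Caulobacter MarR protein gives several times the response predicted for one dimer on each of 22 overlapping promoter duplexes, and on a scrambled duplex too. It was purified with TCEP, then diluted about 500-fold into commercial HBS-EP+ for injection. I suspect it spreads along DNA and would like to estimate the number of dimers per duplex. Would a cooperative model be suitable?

Hold off on fitting, and see whether the protein contains even one cysteine. You diluted the TCEP almost to nothing, and HBS-EP+ supplies no replacement. Dimers joined by disulfides could account for the excess mass and conceal a perfectly ordinary operator, so these traces cannot yet support spreading.

Reduce the stock again and repeat the same injections with 1 mM DTT, added that day to both diluent and running buffer. Do this ahead of any attempt with less protein, more NaCl or carrier DNA, as those can shrink signals without revealing the cause. Make DTT your default for cysteine-bearing MarRs.

Then recalculate Rmax as captured DNA response × (dimer mass/probe mass) × 0.78, and express the late, reference-subtracted response as a percentage of it. A few positive duplexes against a quiet background would point to oxidation. Don't just halve your old numbers, because the inflation has no known factor.

Multimers on the chip are inferred, and from only one repressor, so check yours by mass photometry with and without reductant. If nothing changes, examine aggregation, electrostatics and surface binding.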